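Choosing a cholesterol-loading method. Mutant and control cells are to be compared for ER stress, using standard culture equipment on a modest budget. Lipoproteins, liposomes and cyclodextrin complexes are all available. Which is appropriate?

Use cholesterol complexed with methyl-β-cyclodextrin. It is cheap, loads cells within hours and bypasses receptor uptake, which might differ between your lines.

Start with 0, 10, 25 and 50 µg/mL cholesterol for 6 and 16 hours, in medium with 1% serum, at about 70% confluence. Check whether the product's stated weight means cholesterol or the whole complex, which is mostly cyclodextrin. Choose a condition that induces stress with little death.

- Measure free cholesterol per milligram of protein with an enzymatic kit, omitting the esterase. A mutant that simply loads more can otherwise look more sensitive.
- Read out spliced XBP1, CHOP and BiP by qPCR, with 300 nM thapsigargin for six hours as a positive control.
- Use untreated cells in the same medium as your baseline. Empty cyclodextrin extracts cholesterol, so it isn't a neutral vehicle.
- If the response is weak, add the ACAT inhibitor Sandoz 58-035 at 10 µg/mL to prevent protective esterification, and include inhibitor-only wells.

Lipoproteins are better if the mutation affects uptake or lysosomal export, as with NPC1, because cyclodextrin could bypass the defect. In that case, use 50 to 100 µg protein/mL LDL for 24 hours after a night in lipoprotein-deficient serum. For macrophages, use acetylated LDL with the ACAT inhibitor. Liposomes load more slowly and variably, so I'd reserve them for cells that cannot tolerate cyclodextrin.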